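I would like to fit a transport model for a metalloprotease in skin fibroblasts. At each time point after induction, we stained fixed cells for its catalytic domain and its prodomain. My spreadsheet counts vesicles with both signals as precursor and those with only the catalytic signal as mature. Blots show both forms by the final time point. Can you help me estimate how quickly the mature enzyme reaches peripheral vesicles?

Vesicles can lack prodomain staining while holding uncut precursor, because folding or binding partners can hide the epitope. Your fitted rate could therefore describe precursor transport.

Before fitting, find fibroblasts with precursor but no detectable mature band on a reducing blot, perhaps early after induction. Stain, image, and classify them exactly as before. If vesicles with only catalytic signal persist, relabel that column as form unassigned and model total enzyme arrival. If they appear only alongside cleavage, confirm their contents by blotting isolated vesicles, and then fit the mature enzyme's rate.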